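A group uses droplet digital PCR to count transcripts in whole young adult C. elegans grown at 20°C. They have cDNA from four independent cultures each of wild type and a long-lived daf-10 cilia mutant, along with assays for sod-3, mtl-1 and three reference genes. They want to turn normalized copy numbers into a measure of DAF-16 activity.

The usual score counts only sod-3 and mtl-1 induction, which can be absent in daf-10 worms whose longevity needs DAF-16.

DAF-16 raises some transcripts and lowers others. Each gene's normalized count changes by a factor r, mutant over wild type, so activation can give positive or negative log2(r). Pooling would dilute or cancel these signals. Therefore, average log2(r) separately for induced targets and repressed targets (dod-24, dod-17, C32H11.4).

Here the repressed class carries most of the signal: quartered counts give −2. Because these genes have other regulators, credit DAF-16 only if the daf-10 effect shrinks significantly in a daf-16 null background.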